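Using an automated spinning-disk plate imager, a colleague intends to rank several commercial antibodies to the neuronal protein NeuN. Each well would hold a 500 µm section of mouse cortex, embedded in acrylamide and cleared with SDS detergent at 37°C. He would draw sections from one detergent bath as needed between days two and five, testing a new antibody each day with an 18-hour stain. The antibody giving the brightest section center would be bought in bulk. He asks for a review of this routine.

The ranking would confound antibody with clearing time. In such mouse sections, NeuN staining is shallower after three days in SDS than after two. If his antibodies share that behavior, later candidates would be handicapped.

He should clear every section equally, starting with two days. Since labs report different outcomes, he should also test each candidate on matched sections cleared for one, two, three and five days. With washing, staining and imaging held constant, he should compare background-subtracted brightness and the depth where it halves, then buy the best performer at a time that permits central imaging.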